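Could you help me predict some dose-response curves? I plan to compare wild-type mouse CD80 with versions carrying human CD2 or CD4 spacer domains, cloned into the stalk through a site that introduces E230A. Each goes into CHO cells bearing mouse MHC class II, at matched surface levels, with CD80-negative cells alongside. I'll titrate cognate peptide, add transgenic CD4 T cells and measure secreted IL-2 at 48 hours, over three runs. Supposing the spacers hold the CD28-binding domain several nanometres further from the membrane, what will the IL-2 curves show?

Let's start with what we measure: IL-2 made minus IL-2 consumed over 48 hours. Peptide sets the TCR signal, and CD28 amplifies the output. Normal CD28–CD80 and TCR–MHC pairs both span roughly 15 nm, so they fit in the same close contacts, which exclude the bulky phosphatase CD45. If we lengthen CD80, CD28 must engage across a wider gap, with poorer CD45 exclusion and poorer mixing with the TCR. If length didn't matter, we would draw all the CD80 curves together, above the CD80-negative one.

What else could lower the spacer curves? E230A travels with the inserts, so formally we have changed two things. But it sits in the stalk, far from the CD28-binding face on the distal IgV domain. It would have to disrupt that domain substantially while leaving surface expression intact, which is unlikely.

Could the spacers contribute binding of their own? Human CD2's main partner, CD58, is absent from mice, and CD4 binds class II extremely weakly. Buried beneath CD80, neither should supply enough adhesion to rescue the response.

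Could consumption hide the difference? Activated T cells take up IL-2, which can push weak responses towards the detection floor and blunt the plateau. To reverse our ranking, though, the best-stimulated cultures would have to consume nearly all their extra output, which is unlikely across a whole titration.

So we draw IL-2 rising with peptide, with wild-type CD80 highest and CD80-negative cells lowest. The elongated versions fall between them, needing more peptide for the same IL-2 and probably reaching a lower maximum. The CD2 spacer should give a clear reduction, and the CD4 spacer, if it is the longer insert, an equal or greater one, possibly approaching the negative curve. We expect the clearest separation at low to intermediate peptide doses that give measurable IL-2, while the exact fold changes have to be measured.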